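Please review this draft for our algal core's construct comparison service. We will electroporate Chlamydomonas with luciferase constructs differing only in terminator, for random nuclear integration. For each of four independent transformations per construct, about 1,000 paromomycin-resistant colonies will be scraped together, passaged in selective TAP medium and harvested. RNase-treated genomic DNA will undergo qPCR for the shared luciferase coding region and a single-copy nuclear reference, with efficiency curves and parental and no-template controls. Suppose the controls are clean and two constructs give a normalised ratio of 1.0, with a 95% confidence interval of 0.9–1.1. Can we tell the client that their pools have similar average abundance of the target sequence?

The claim concerns only average copies of the luciferase amplicon per nuclear genome, so I need to see whether anything could distort that by more than the roughly 10% spanned on either side of the estimate.

Leftover electroporation DNA is my first concern, because a parental control would miss it. Assuming a microgram of a 5 kb construct, I start with about 2 × 10^11 copies, against perhaps 10^8 to 10^9 cells in the scraped colonies. That sounds serious, but free DNA must survive recovery, a week or so of nuclease exposure on agar, and transfer by scraping. It is then diluted at each passage while integrated copies replicate. If I guess that a thousandth reaches the pool, a few hundredfold expansion leaves under 0.01 copies per cell, too little to matter.

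Next I consider variation between clones. Insertions differ in number and are often truncated, but one ten-copy clone among 1,000 shifts the mean by only about 0.01 copies per cell. Unequal growth could give some clones more weight during passaging. However, that changes the real composition of the pools being described, and its variability is captured by an interval calculated across the four independent transformations.

Could the assay hide a difference? An efficiency error compounds over many cycles, but both constructs use the same target and reference amplicons, so shared bias largely cancels in their ratio, and the efficiencies have been measured. Terminators might change transcript abundance severalfold, yet RNase treatment and the absence of reverse transcription keep that out of the signal.

Finally, silenced copies and fragments containing the amplicon will be counted, and some resistant cells may lack luciferase entirely. Those would matter for a claim about expression, intact cassettes or the proportion of positive cells, but they all belong in an average of target sequence abundance.

I see little risk in the proposed statement. I would tell the client that the pools have similar average abundance of the target sequence, quoting the ratio of 1.0 and its interval of 0.9–1.1.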